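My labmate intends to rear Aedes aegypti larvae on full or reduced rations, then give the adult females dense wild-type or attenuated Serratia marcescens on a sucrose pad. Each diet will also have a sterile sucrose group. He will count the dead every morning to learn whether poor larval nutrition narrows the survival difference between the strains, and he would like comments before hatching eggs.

The plan treats the difference between strains as fixed for each diet, but it can also depend on what adults drink. An extra source of plain water keeps these females alive longer on dense S. marcescens, and the improvement is far greater for some strains than others. Using the pad alone would leave him unable to tell whether his nutrition result holds beyond that setup.

He should hatch twice the eggs, keep every diet and meal combination, controls included, both with and without water, and report the effect of diet under each.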